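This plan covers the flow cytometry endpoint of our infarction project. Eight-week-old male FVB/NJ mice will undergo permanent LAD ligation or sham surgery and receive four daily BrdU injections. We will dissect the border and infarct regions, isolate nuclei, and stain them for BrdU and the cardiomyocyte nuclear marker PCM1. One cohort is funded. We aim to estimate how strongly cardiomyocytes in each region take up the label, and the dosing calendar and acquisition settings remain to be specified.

BrdU will be given on days 12–15, with harvest on day 17. Like EdU, it labels only briefly, and cardiomyocyte DNA synthesis peaks late in week two. First-week dosing would yield about a tenth as much or less, however sensitive the cytometer. Anticipating only about 0.5% positives in the border and 2% in the infarct, we will acquire at least 5,500 and 1,300 PCM1-positive single nuclei per mouse, respectively, for roughly 20% counting error. The timing rests on limited evidence, so a blank result will prompt testing of neighboring windows.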